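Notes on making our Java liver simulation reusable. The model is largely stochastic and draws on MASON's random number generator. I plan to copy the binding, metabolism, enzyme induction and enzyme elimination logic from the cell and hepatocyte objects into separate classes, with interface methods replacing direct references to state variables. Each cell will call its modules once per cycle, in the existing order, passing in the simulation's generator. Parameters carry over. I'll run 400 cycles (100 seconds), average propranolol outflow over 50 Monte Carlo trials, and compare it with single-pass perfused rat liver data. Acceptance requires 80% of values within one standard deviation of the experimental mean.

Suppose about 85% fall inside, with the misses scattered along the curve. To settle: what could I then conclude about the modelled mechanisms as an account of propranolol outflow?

The first thing I'd consider is whether the restructuring itself could shape the outflow. Moving logic between classes can change when state is updated or the order in which random numbers are drawn. However, you are keeping the logic, parameters, call order and generator, so the modules should perform the same operations on the same state. Even a shifted random sequence would only give different samples from the same process. To move the mean curve appreciably, you would need a real coding error, such as an interface returning a stale copy of a variable, and nothing in the plan suggests one. Running the old and new versions with identical seeds is a cheap confirmation. Besides, the version you compare with the rat data is the one you intend to reuse.

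The more relevant limit is how much this curve can discriminate. A single-pass profile combines flow, dispersion, binding and metabolism, and different balances among them can give similar outflows within one standard deviation. Real enzyme induction and turnover also take hours or longer, so 100 seconds of data says almost nothing about those two processes. That restricts the scope of the claim without undermining the match.

With 85% inside the band, the model passes your stated criterion, and the scattered misses give no sign of a systematic failure at the peak or in the tail. You could conclude that the modelled mechanisms, taken together with these parameters, are sufficient to reproduce propranolol outflow under these perfusion conditions to that tolerance. They are therefore a plausible account, and the modular model is validated for this use. You would not have shown that the account is unique or that every module is necessary. Switching modules off in turn, and predicting another dose or flow rate without retuning, would address those further questions.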